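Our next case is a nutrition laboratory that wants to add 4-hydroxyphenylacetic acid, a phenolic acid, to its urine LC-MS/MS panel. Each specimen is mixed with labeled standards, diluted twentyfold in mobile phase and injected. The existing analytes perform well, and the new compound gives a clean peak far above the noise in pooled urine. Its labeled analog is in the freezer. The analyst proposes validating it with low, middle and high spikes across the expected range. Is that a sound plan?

Go ahead with the validation as proposed. Add the labeled analog to the internal standard mixture, build a calibration curve across the expected range, and measure accuracy and precision at the three levels, subtracting what the unspiked urine already contains.

When would a new phenolic acid call for more? It would if the urine passed through a polymeric extraction sorbent. With an acidic wash and ethyl acetate elution, Oasis HLB can lose around nine tenths of some such compounds while their neighbors in the panel recover fully. There you would compare sorbents before choosing any spike level.

But look at how these specimens are prepared. They are diluted and injected, so there is no sorbent to let the compound through or to hold it back, and a cartridge comparison would answer nothing.

Do make the ordinary check for ion suppression. In both dilute and concentrated specimens, divide the area gained from a spike by the area of the same concentration in solvent. If the labeled analog tracks that effect, and accuracy and precision pass, add the compound to the panel.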